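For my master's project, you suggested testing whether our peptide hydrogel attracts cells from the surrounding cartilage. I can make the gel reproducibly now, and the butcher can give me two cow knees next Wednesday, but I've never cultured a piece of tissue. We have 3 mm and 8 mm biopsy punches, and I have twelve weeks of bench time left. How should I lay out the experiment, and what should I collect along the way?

Make 8 mm cartilage discs with 3 mm central holes, and compare your gel with empty holes and fibrin or collagen gel. Three rings per group, per knee, at weeks 1, 3 and 6 makes 54, leaving time for histology.

Request unopened, chilled knees from two animals, and practice punching beforehand. Dissect aseptically on Wednesday, keeping everything wet. Wash in PBS with antibiotics, culture for two days to reveal contamination, then fill. Give each ring 2 mL DMEM with 10% serum, antibiotics and 50 µg/mL ascorbate at 37°C in 5% CO2, changed three times weekly.

Photograph weekly and freeze spent medium. At each harvest, and with spares on day zero, halve the rings vertically for live/dead staining and formalin fixation. Your main results are cell number inside the gel and distance migrated. Score joint surface erosion in the same sections, since cells released by erosion can mimic attraction. This doesn't happen everywhere, so check whether your higher counts come with rougher surfaces.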